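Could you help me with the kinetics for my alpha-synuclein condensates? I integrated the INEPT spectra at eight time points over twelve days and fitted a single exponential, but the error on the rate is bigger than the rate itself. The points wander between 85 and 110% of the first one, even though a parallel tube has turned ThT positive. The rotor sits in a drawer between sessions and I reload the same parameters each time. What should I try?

Your points most likely show session to session variation with little real decay, so the fit has no rate to find. Start by recording a CP spectrum of the rotor now, and compare it with day zero if you have one.

- If CP is weak, the rotor has probably barely converted. The tube has different surfaces and perhaps a different temperature, and ThT can turn positive with only a small fibril fraction. Swap the drawer for an incubator, typically at 37 °C, and follow it for longer.
- If CP is strong, the total INEPT integral is hiding the change. Roughly the last 40 residues stay mobile in fibrils, so reintegrate your existing spectra using signals mainly from the core, such as threonine and valine. The remaining liquid protein may also tumble faster with age, holding INEPT up or raising it while solid accumulates. This may not apply to synuclein, so check your later spectra for narrower lines, and run a gel to exclude cleavage, which also sharpens them.

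Either way, reloading parameters doesn't reproduce sensitivity. At each session, equilibrate for 15 minutes, retune, recalibrate the pulses and weigh the rotor to catch drying. Collect both CP and INEPT, normalised to a fully relaxed direct carbon spectrum or a reference rotor. Removing and remeasuring the rotor three times in one day will give you an error bar.

Fit only once the change clearly exceeds that error, using a sigmoid if there is a lag. Fit CP and INEPT separately, without forcing INEPT to decay. If nothing happens, try 1 to 5% seeds in a fresh sample, accepting that this bypasses primary nucleation.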